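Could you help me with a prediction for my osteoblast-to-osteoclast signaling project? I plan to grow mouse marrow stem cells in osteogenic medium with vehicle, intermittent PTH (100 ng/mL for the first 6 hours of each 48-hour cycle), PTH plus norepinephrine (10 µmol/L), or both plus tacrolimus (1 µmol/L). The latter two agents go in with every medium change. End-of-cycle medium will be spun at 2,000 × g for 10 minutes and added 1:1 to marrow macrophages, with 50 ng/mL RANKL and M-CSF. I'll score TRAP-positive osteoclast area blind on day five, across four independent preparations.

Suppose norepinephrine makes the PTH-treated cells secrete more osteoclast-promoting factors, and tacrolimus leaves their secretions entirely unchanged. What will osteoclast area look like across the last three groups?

Conditioned medium carries leftover drugs as well as secreted factors, and spinning at 2,000 × g removes only cells and debris. PTH is largely removed at the six-hour change, and norepinephrine oxidises substantially over two days in medium. Tacrolimus is more persistent and could reach the macrophages at up to 0.5 µmol/L. It inhibits calcineurin at low nanomolar concentrations, blocking the NFATc1 activation that RANKL needs to make osteoclasts. Even if 90% were lost, plenty would remain.

I would expect PTH plus norepinephrine to give more osteoclast area than PTH alone, provided the added RANKL has not saturated the response. The tacrolimus group should fall well below both, probably with few multinucleated cells, despite having the same secretions as the norepinephrine group. That would look misleadingly like tacrolimus reversing norepinephrine's effect on the osteoblasts.

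To separate these effects, wash the cells and collect in drug-free medium. Also spike tacrolimus into PTH-plus-norepinephrine medium after collection, and include cell-free incubated medium for each treatment, which will reveal any residual norepinephrine effect too.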